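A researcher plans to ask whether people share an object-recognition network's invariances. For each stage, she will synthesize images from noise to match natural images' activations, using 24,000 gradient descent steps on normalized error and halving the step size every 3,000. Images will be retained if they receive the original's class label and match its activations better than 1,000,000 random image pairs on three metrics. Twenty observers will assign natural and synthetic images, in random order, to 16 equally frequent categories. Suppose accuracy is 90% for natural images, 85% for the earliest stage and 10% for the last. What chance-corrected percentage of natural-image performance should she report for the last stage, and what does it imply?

Suppose we announced that people don't share the network's invariances and turned out to be wrong. Where would the mistake have entered? The natural suspect is synthesis. Deep stages are harder to optimize, and an image that never reached its target could look like noise for a dull reason. Good human scores on natural and early-stage images wouldn't expose that.

For this to explain the result, though, most retained late-stage images would have to be poor matches. Each must receive the original's label and beat a million random pairs on three metrics, and those pairs should include many from the same category. Failed optimizations are therefore screened out directly. Some residual error will remain, but it is implausible that images this close to their targets would fall almost to chance if people shared the representation.

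Could observers simply be thrown by synthetic images, or favour one response? Their 85% at the earliest stage shows that synthesis as such is no obstacle. With equally frequent categories, a guessing preference still yields 1 in 16, or 6.25%.

So we subtract chance from both scores: (10 − 6.25)/(90 − 6.25) = 3.75/83.75. She should report about 4.5% of natural-image performance for the last stage, compared with about 94% for the earliest. Images that the last stage treats as nearly equivalent to natural ones are almost unrecognizable to people, which implies that the network has late-stage invariances that humans largely do not share.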